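Use this method to judge whether stress or activation gene expression in dissociated tissue arose during preparation. Cold dissociation often serves as the baseline, but zebrafish larvae digested on ice still transcribe heat shock genes, plus genes specific to that protocol, although less new RNA is detected than at 37°C. A warm-versus-cold comparison can therefore miss shared responses and overstate native expression.

In these larvae, warm dissociation itself triggers stress gene transcription, and cold dissociation probably does too, even though cold slows transcription. Low temperature may induce the additional genes, though the different protease could also be responsible.

To check your protocol, run replicated bulk dissociations with and without 4-thiouridine (4sU), which labels new RNA, alongside immediately homogenized tissue, labeled intact for the same duration if feasible. Suspect genes labeled more strongly than in labeled intact tissue or, lacking that control, genes both highly labeled and more abundant than in the homogenate. Confirm that other genes took up the label before trusting a negative result.

One way to label is to add 10 mM 4sU to the dissociation buffers for at least 30 minutes, protected from light. Avoid this dose for long incubations. Alkylate extracted RNA for 15 minutes at 50°C in 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate, then quench with 20 to 40 mM DTT. For single cells, fix in 80% methanol at −20°C for at least 30 minutes, treat with 10 mM iodoacetamide for 13 to 16 hours at room temperature, and quench in 100 mM DTT for 5 minutes.

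Count T-to-C conversions with base quality of at least 20. In bulk data, remove false positives by masking positions with over 25% mismatches or fewer than ten reads. A gene's labeling rate is the fraction of its unmasked T positions read as C. One cutoff for high labeling is five standard deviations above the mean across genes.

If your genes are induced, first try removing labeled molecules and see whether expression approaches the intact level. For single cells from warm-dissociated mouse hippocampus, remove molecules with at least two conversions and recluster with unchanged settings. This merges apparently activated microglia with the other microglia.

The cold response is established for bulk zebrafish larvae digested with Bacillus licheniformis protease. For adult or mammalian tissue, include the inexpensive homogenized control anyway, and run the labeling check before a costly protocol change. Keep your usual protocol when labeling works and your genes stay at intact-tissue levels. By default, treat stress transcripts shared by warm and cold preparations as unresolved until you have compared them with intact tissue.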